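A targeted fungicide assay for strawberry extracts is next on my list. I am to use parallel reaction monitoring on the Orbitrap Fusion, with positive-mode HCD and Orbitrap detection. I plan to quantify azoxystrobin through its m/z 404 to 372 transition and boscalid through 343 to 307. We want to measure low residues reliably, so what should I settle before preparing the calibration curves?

The usual choice is to record every product scan from m/z 50 so that nothing is missed, but on a Fusion that can weaken fragments above roughly five times the starting value. Both my quantifiers lie well above 250. Selecting precursors from a target list doesn't change that, because these are still HCD scans.

Not every lab sees the loss, and the few examples put no number on it, so I can't predict what it would cost me. I'll infuse azoxystrobin at an energy that yields fragments above and below 250. Then I'll go back and forth between lower limits of 50 and 85 several times under otherwise identical conditions. Absolute signal is what counts: an affected instrument will show a repeatable increase above 250 and little difference at 85–250.

Starting at 85 should move the boundary to about 425, clear of both quantifiers, although I'd lose any qualifier below 85. I'll calibrate with 85 if that pattern appears, and with 50 if the heavy ions don't increase.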